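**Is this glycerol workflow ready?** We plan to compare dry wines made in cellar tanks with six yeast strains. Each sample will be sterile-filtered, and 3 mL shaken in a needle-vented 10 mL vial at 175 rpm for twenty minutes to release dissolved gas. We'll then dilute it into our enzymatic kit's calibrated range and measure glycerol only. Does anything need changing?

**Best answer.** Wine has enough glycerol to overload a kit, but your dilution takes care of that.

What caught my eye was the small, vented volume on a shaker, because living cells can change their output when agitation brings them more air. Yeast fermenting in shaken vials can make extra glycerol and give poorer replicates than in static 5 mL fills, probably owing to oxygen. Labs differ on this, so anyone fermenting that way should check against static vials.

The effect needs active yeast, however, and yours will be filtered out before shaking begins. The glycerol was made in the tanks, and twenty minutes of swirling will neither create it nor evaporate it. Go ahead and filter, degas, dilute and assay as written.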